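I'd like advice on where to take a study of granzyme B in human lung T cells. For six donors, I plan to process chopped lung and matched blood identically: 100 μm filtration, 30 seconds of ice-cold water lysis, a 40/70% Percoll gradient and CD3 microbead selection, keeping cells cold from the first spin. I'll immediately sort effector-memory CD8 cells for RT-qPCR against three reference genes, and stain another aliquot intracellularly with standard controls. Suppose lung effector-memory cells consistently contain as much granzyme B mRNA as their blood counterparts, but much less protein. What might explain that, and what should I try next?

I'd first ask whether purification could create the gap. Percoll and CD3 beads can shift subset recovery, but you are comparing the same gated population, with RNA and protein from one preparation. Selection would have to remove most protein-rich cells from lung alone while leaving average mRNA unchanged, which is unlikely. Bead-triggered degranulation is also a poor explanation, because granule release needs warmth and your cells are cold well before they meet the beads. There is no warm enzymatic digestion either.

The likeliest reading is therefore a real difference in protein production or storage. Many lung effector-memory cells are tissue-resident and may hold granzyme B message ready while keeping little protein, limiting damage to delicate tissue. Restrained translation is my leading explanation, although faster turnover or secretion in vivo would also fit.

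Next, I'd split the lung cells by CD69 and CD103 and repeat both measurements, adding perforin. Then stimulate with CD3/CD28 or IL-15 and follow cellular and secreted granzyme B over roughly 2 to 24 hours. An early rise that survives actinomycin D but is blocked by cycloheximide would support translation of stored message. Substantial granzyme release and CD107a exposure without stimulation would instead favour continual secretion.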